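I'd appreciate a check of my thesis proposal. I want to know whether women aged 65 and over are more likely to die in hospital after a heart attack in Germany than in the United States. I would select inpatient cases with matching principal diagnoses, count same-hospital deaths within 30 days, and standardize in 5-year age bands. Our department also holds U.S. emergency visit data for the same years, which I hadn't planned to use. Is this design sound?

It needs one change, and those emergency records make it possible. Your German cohort includes women who die before admission, but your U.S. cohort leaves them out. Across all patients, expect U.S. inpatient files to lack roughly an eighth of hospital heart attack deaths. The share among older women may differ, so count it directly.

Within each age band, find the women who died in a U.S. emergency department without being admitted and whose first-listed diagnosis was acute myocardial infarction. Add that number to your U.S. deaths and also to your U.S. cases, then divide. Leave the German calculation alone. Keep transferred inpatients, and don't bring in emergency patients who went home or on to another hospital. Then standardize as planned.

The German-to-U.S. ratio will fall, possibly a little too far, because some added deaths could be out-of-hospital arrests that Germany wouldn't code as infarction. For patients overall, most of the gap survives correction, but much shorter U.S. stays and possible severity differences prevent a verdict on quality.

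Go ahead with this amendment, and put the original and amended ratios in one table.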